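It is tempting to assume that a denser bacterial soak must deliver a silencing vector to more gourd seedlings. In fact, the share silenced peaks at a fairly low density and then drops steeply, perhaps because the seedlings become stressed.

Folded DNA particles behave comparably when built with protective sulfur-modified nucleotides. A modest proportion improves survival in serum, but a high proportion spoils folding, possibly by loosening base pairs. In each, a helpful ingredient becomes a hindrance when oversupplied.

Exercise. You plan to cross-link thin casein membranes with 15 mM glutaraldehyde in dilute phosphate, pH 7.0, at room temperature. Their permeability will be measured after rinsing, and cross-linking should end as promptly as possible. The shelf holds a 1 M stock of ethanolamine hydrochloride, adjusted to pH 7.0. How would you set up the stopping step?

Solution. The open choice is how much to add, and the easy answer is as much as possible. The amine dose matches the bacterial density and the modified fraction, while prompt stopping matches silencing and survival. Overshooting would leave membranes more cross-linked than intended.

There is a specific reason for suspicion. An amine hydrochloride adds salt along with amine. Lysine hydrochloride colours this much glutaraldehyde fastest near 50 mM, and more slowly at 200 than at 20 mM, probably for that reason. Ethanolamine may peak elsewhere, or not at all in this range.

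Therefore compare 20, 50, 100, 150 and 200 mM, and include 50 mM plus 150 mM NaCl to isolate the effect of salt. Assay residual aldehyde at intervals over 30 minutes, since colour may report differently with this amine, and record 24-hour conversion separately. Choose the dose that removes aldehyde soonest, and verify that permeability stays constant after rinsing.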